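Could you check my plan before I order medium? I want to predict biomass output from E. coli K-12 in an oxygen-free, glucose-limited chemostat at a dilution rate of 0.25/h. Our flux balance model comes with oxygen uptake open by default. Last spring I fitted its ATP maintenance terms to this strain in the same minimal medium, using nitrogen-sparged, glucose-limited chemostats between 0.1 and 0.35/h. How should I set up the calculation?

Most people would close oxygen uptake and keep the maintenance terms, and here that is right. It fails when those terms come from aerobic cultures, because total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth but only about 20 anaerobically, almost regardless of growth rate. Your calibration ran under nitrogen, so your values are already anaerobic and cover your dilution rate.

Set oxygen uptake to zero, fix growth at 0.25/h and minimize glucose uptake to obtain the yield. Maintenance findings differ between labs, so check against your first steady-state dry weight.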